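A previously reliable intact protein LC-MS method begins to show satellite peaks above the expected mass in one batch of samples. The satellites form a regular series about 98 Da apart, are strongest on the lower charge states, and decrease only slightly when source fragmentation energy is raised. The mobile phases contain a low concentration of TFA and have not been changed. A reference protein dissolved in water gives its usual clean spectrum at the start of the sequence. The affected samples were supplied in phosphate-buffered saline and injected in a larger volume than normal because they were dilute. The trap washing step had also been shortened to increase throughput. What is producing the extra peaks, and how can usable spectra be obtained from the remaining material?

The extra peaks are almost certainly noncovalent phosphoric acid adducts (+98 Da each) from the PBS. The larger injection delivered more phosphate, and the shorter wash left some on the protein. These adducts favor lower charge states and can survive considerable source activation. Sulfuric acid also adds 98 Da, but the buffer points to phosphate. TFA would add 114 Da, and phosphorylation 80 Da.

The protein itself is probably fine, and I would recover it as follows:

1. Flush the trap and column with high aqueous mobile phase, then run a blank and the reference. The earlier clean reference preceded the PBS injections, so it does not exclude contamination now.

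2. Restore and extend the trap wash. Start with two to three times the original duration at about 5% acetonitrile with your usual acid, diverted to waste. Allow for emptying the sample loop, followed by at least 20 trap volumes.

3. Test this on the reference protein in PBS at the same injection volume. Satellites that appear with the short wash and vanish with the long one confirm the cause without spending sample.

4. If adducts persist, desalt offline. A C4 tip suits small, dilute samples because it also concentrates them. Bind and wash thoroughly in 0.1% TFA, elute in a few microliters of 50 to 70% acetonitrile with 0.1% formic acid, and dilute the organic enough for trapping.

5. For larger volumes, or proteins that recover poorly from C4, use three or four exchanges into 100 mM ammonium acetate on a spin filter with a cutoff below a third of the protein mass. Try one aliquot first, since dilute protein is easily lost on membranes.

Return the source energy to normal, as raising it further risks fragmentation. The existing data may still give a valid mass from the unadducted peak in the higher charge states, but use the cleaned samples to quantify minor forms.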